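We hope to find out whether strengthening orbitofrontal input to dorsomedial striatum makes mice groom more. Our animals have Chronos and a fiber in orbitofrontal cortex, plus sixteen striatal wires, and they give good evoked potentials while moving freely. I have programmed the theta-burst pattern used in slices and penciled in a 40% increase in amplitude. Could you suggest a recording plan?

Plan for the possibility of losing nearly all of that increase. Slice protocols succeed in some awake preparations, but here theta-burst and 5 Hz tend to do almost nothing, while minutes of 60 Hz strongly depress responses. The evidence is narrow and labs disagree, so screen your own mice before studying grooming.

Run theta-burst, 5 Hz for 15 minutes, 60 Hz for five minutes, and time-matched controls receiving only test pulses. Probe with 15 ms pulses at 0.2 Hz for 30 minutes before and afterward. Measure peak-to-peak amplitude within 100 ms of each pulse, using wires whose baseline responses significantly exceed the preceding 100 ms. Express each minute as a percentage of mean baseline, average wires within each mouse, and report the stimulated change minus the control change with a confidence interval.

If theta-burst looks flat, check spiking and movement, and confirm that the response can change. The 60 Hz group tests depression, and cocaine (20 mg/kg, intraperitoneal) tests acute enhancement. Call the pathway strengthened only if your measurements support it.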